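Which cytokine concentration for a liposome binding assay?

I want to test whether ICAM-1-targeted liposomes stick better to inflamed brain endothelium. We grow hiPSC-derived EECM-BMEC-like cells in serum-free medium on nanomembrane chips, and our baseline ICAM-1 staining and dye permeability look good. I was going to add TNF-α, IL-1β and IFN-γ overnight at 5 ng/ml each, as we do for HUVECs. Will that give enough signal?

Borrowing a HUVEC dose is customary, but here it can strip away cells, leaving your liposomes facing bare membrane. Overnight, roughly 10 pg/ml of each cytokine activates these monolayers, 25 pg/ml disrupts most barriers, and 50 to 100 pg/ml causes cell loss. Those figures rest on one line and platform, so pilot 0, 1, 10, 25, 50 and 100 pg/ml. Inspect each entire membrane live by phase contrast before trusting any fluorescence. Test binding at a dose that raises ICAM-1 over same-day controls while preserving coverage, probably near 10 pg/ml.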